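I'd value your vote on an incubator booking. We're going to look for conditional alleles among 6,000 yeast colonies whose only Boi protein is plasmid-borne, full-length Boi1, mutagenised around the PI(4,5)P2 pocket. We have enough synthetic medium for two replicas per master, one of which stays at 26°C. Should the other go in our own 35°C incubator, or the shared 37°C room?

The choice turns on whether more stress always exposes more defects. It may not when the cell answers that stress by making more of what the damaged protein uses.

For Boi1, that something may be PI(4,5)P2, which rises with heat. Whatever the reason, certain pocket-region mutants fail at 35°C but grow reasonably at 37°C, so in the warm room you would overlook them and might think the library poor.

Book your own incubator, and check that it really holds 35°C. This preference rests on a few alleles of full-length Boi1, but that is your target. Score after two days and pick colonies that grow only on the cool replica. Then spot that short list against wild type at 26, 30, 35 and 37°C. If a candidate revives at 37°C, repeat the test and keep the allele.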